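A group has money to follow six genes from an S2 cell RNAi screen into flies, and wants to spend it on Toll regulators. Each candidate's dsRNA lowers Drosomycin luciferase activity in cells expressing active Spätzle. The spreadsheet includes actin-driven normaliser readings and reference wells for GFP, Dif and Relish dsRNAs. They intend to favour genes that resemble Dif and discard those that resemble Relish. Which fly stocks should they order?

Each reading arises from a chain in which Spätzle activates Toll, MyD88 relays the signal, and transcription factors drive the promoter. In this assay the last step can require both Dorsal and Relish, with little need for Dif. Breaking any required link dims the reporter, so a true Toll regulator can resemble Relish. The proposed filter could discard the best candidates.

It follows that the references must come from upstream, where the pathways are separate. Retest the candidates beside MyD88, Imd and Kenny knockdowns. With R as luciferase divided by normaliser, compute 100 × R(knockdown) / R(induced GFP), taking uninduced GFP as the floor. MyD88 silencing should approach that floor. Imd and Kenny silencing should spare induction, yet suppress an Attacin A reporter after four hours with heat-killed E. coli. Reports on the Relish requirement conflict, so test Relish, Dorsal and Dif alongside them.

If the upstream controls behave, choose six reproducible hits regardless of their resemblance to Relish. Measure several targets in infected and uninfected flies, remembering that adults rely mainly on Dif.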